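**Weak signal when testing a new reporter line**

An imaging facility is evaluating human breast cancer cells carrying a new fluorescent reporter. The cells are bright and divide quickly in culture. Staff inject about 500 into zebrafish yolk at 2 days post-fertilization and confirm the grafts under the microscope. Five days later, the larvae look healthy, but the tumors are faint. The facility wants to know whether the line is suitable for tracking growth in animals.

A final image records the combined effects of division, cell loss, and reporter brightness. Cells may multiply, idle, or die in yolk despite growing well elsewhere. They may also expand and then be lost abruptly, as mouse melanoma can be at 5 to 6 days post-fertilization. Replacing the reporter on the strength of one endpoint may therefore solve nothing. Outcomes vary by laboratory, so work through these checks with your own line, giving priority to the first two.

1. **Add a second site.** Inject the same preparation into yolk in one group and the perivitelline space in another, at one temperature. Growth only outside the yolk points to the site.
2. **Image every day.** Continue through the intended endpoint, since early growth does not exclude later loss. Label plots with larval age and days since injection.
3. **Calibrate the signal.** Calculate B = projected area × mean fluorescence, summed across primary and secondary deposits. Confirm that B scales proportionally with known injected numbers, then plot 100 × B(t)/B(0).
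4. **Match the summary to the curve.** If the pilot peaks, fix that day for later runs. Report B(peak)/B(0) as net growth and B(final)/B(peak) as persistence, because one fitted rate would blend them. Without a peak, use B(final)/B(0).
5. **Investigate any fall.** Find a tolerated dexamethasone dose and compare it with vehicle. Rescue favors host rejection but does not implicate T cells, since the drug acts broadly and adaptive immunity takes weeks to mature. If the fall continues, check drug activity, larval health, and reporter loss.
6. **Score spread separately.** Count distant foci, which can increase as total signal fades. To assess vessel exit before much division occurs, inject into the pericardial cavity and divide extravasated area by total tumor area in the tail at 12 hours.

Judge the reporter at a site and age where the cells demonstrably grow.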